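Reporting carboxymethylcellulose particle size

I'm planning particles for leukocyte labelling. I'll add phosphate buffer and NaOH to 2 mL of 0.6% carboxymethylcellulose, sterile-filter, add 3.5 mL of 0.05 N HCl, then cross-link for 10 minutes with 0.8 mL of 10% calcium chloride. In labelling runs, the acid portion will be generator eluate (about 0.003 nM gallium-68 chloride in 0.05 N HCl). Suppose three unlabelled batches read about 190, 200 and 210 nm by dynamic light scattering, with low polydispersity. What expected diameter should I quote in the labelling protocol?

The detail to check is that the labelling runs introduce Ga³⁺, which your sizing batches lacked. Trivalent ions bind carboxylates strongly and, in sufficient quantity, could tighten or aggregate a calcium-cross-linked particle.

Here the quantity is far too small. At 0.003 nM, 3.5 mL of eluate contains about 10⁻¹⁴ mol of gallium. Your 12 mg of carboxymethylcellulose carries roughly 4 × 10⁻⁵ mol of carboxyl groups, depending on its degree of substitution, and you add roughly 7 × 10⁻⁴ mol of calcium. That is about one gallium ion per four billion carboxyl groups, with calcium outnumbering gallium by tens of billions. Even if every gallium ion formed a cross-link, the size would not measurably change.

The part of the eluate that does affect particle formation is its acid, and you have already matched that by using the same volume of 0.05 N HCl. The pH, ionic strength and polymer concentration will therefore be the same, making the unlabelled batches a sound stand-in.

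Quote an expected hydrodynamic diameter of about 200 nm. Suitable wording would be: “The expected hydrodynamic diameter is 200 ± 10 nm (mean ± standard deviation of three unlabelled batches, measured by dynamic light scattering).”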